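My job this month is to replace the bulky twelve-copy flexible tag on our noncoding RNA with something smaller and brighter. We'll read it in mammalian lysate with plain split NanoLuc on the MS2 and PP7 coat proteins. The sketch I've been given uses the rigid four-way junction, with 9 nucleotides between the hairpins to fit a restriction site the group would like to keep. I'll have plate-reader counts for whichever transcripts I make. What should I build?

It's tempting to treat 9 nucleotides as a slightly dimmer version of 3, but I can't interpolate here. In lysate this junction is bright at 3, dark at 11 and partly active again at 21. Our sketch sits uncomfortably near the dark length.

The default is M-3-P, 69 nucleotides long, with MS2, a 3-nucleotide spacer and PP7. It should give roughly ten times the light of a twelve-copy flexible tag at matched hairpin amounts. Keeping the restriction site means changing the spacer, and that requires a screen.

Could I calculate the angle instead? Helical phase is the likeliest explanation for the dip, but it's unproven. Altering stem lengths should also rotate the proteins and yet does little, and the dark tag might just fold wrongly. Measuring brightness works either way. Longer protein linkers won't spare me the work, as they add little and don't shift the best spacer.

First, I'll confirm that SmBiT is on the MS2 coat protein and LgBiT is on the PP7 coat protein.

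Second, I'll transcribe our 9-nucleotide version along with 3, 5, 7, 11 and 21. All will have MS2 first, since reversing the order kills the signal.

Third, I'll titrate RNA into reporter lysate and pick an amount below the range where excess reduces the light.

Fourth, I'll read matched amounts side by side with no-RNA, binding-defective and flexible-tag controls. That will identify usable spacers without explaining why any others fail.

If everything is dark, I'll check the reporter and RNA amounts. If only the flexible tag works, I'll stay with it or redesign the junction. Otherwise, the 9-nucleotide spacer stays if it is close to the brightest and far above the negatives. If it falls short, I'll give up the restriction site and build the brightest version.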